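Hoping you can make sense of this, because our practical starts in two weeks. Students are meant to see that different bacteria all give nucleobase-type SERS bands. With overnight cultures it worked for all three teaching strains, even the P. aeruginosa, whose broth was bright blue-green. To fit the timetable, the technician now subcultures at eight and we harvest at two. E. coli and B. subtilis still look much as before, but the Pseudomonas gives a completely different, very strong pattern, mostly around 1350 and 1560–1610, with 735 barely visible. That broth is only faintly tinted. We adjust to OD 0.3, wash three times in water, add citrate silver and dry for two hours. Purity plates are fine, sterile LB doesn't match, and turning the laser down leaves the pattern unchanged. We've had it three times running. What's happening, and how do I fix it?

My best bet is pyocyanin, which fits those bands and gives such strong SERS that traces can swamp the purines. Washing clears the medium, but drying appears to release whatever the cells held at harvest. In some strains, six-hour (late exponential) cells seem to hold plenty, while overnight cells hold little and the pigment in their broth washes away. Broth colour is therefore a poor guide.

The simplest fix is to return to overnight cultures, inoculated the previous afternoon and harvested at two. Rehearse that timing, since older cultures can vary, and keep spare dried spots for the class.

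The release is inferred, so check it in one afternoon:

1. Compare your spectrum with pyocyanin, or cell-free blue-green broth diluted about a hundredfold, on the same silver.
2. Test the filtered final wash, and the supernatant from cells mixed with silver and kept wet for two hours. Bands appearing only with dried cells support release during drying, which extra washing is unlikely to fix. If only the wash is clean, the cells are releasing pigment while wet, so try cold washes and 1–2 µL spots that dry quickly, following your containment rules.
3. If the bands are already strong in the wash, suspect carryover and remove the supernatant more completely. Adjust the OD after washing, too, since young cultures get less dilution beforehand.

If same-day cultures are essential, try a fixed starting OD, say 0.15, and harvest at three hours, before pigment builds up, or substitute P. putida, which makes no pyocyanin.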